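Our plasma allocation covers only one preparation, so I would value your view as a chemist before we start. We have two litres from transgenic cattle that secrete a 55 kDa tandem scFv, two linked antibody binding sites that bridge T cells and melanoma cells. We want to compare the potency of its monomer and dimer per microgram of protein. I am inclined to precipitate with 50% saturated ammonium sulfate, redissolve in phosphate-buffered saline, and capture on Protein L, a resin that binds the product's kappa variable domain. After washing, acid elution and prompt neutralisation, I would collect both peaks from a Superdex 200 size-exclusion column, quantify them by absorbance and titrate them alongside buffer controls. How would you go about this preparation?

Half-saturated ammonium sulfate should bring down your product while leaving much of the albumin behind. Some product may stay in the supernatant, but that costs yield without falsifying potency per microgram. The cut also concentrates bovine immunoglobulin, however, and two litres of plasma contain roughly 40 grams of IgG.

Protein L is supposed to reject this, since cattle use mostly lambda light chains and their antibodies generally bind it poorly. Yet poor binding is weak protection against so large a load. If just 0.1% were retained, through a kappa subpopulation or nonspecific sticking, 40 mg would enter your eluate. I do not know your expression level, but at tens of milligrams per litre that would rival the product.

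On Superdex 200, the 55 kDa monomer should separate reasonably well from 150 kDa IgG. The dimer, at 110 kDa, is only about 1.4-fold different in mass and would overlap it heavily, particularly if elongated. Absorbance counts both proteins, so a dimer peak that was half IgG would appear half as potent as it really is, while the monomer would be largely spared. Buffer controls would not reveal this, and the error falls directly on the comparison you want.

Acid elution could shift the proportions of monomer and dimer, but you neutralise promptly and separate them afterwards. Domain-swapped scFv dimers also usually interconvert slowly in cold, neutral buffer, so I would not redesign the preparation for that.

I would keep your route but add a Protein G step between Protein L and size exclusion, because I think IgG contamination of the dimer is a likely risk. Protein G binds bovine IgG well, your Fc-free product should flow through, and by that stage a small column will have enough capacity. Then run both final peaks on non-reducing SDS-PAGE, identifying any band near 150 kDa with an anti-bovine IgG blot, before trusting the absorbance values. That uses only micrograms, and lets you repeat the depletion if needed without any more plasma.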